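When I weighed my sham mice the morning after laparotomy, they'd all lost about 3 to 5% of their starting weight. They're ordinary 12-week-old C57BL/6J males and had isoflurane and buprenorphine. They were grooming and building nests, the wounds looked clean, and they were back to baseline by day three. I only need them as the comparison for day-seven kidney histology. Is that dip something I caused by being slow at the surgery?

No, a 3 to 5% overnight dip is normal after laparotomy, even with a quick surgeon. In a 12-week-old male that is only about a gram, mostly gut contents and water. Mice eat and drink less on the night after anesthesia and surgery, and buprenorphine itself reduces appetite. Grooming, nest building, clean wounds and a return to baseline by day three all indicate a good recovery.

I wouldn't expect such a small, brief loss to affect day-seven kidney histology, so use these mice as planned. Your experimental animals go through the same anesthesia and incision, and accounting for those effects is what the shams are for.

There is no need to change your technique or cut back the analgesia. For the comparison itself, a few things at harvest will matter more:

- Collect shams and experimental mice in mixed order, taking the kidney from the same side and cutting it in the same plane.
- Fix the tissue immediately, because proximal tubules deteriorate quickly and the artifact can resemble injury. Bisect the kidney with a fresh blade and give it about 24 hours in at least ten volumes of 10% neutral buffered formalin.
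- Stain both groups together and score them blind. PAS is a useful addition to H&E because it shows brush borders and casts clearly.

In future batches, I'd only involve the vet if a sham lost more than about 10%, kept losing after day two, or became hunched and stopped nesting. Yours recovered just as they should.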